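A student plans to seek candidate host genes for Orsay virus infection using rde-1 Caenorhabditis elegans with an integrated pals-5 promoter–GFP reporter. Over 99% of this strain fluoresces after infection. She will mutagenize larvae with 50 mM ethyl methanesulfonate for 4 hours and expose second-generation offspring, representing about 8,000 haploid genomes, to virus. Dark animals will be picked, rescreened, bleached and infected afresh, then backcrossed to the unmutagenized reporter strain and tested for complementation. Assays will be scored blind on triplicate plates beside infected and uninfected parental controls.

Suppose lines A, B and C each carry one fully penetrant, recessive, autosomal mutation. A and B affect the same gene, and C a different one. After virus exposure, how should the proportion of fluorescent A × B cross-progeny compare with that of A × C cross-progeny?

Let's write out what each cross inherits. From A × B, we get two defective copies of the same gene, so the animals stay dark. From A × C, we get one working copy of each gene, and because both mutations are recessive, the response returns. All parents share rde-1 and the integrated reporter, so neither is lost or diluted by crossing.

We could be misled by self-progeny, since a mutant hermaphrodite's own offspring are dark and would lower the apparent A × C proportion. They would have to dominate the plate to hide complementation, and identifying cross-progeny with a paternal marker removes the problem. Autosomal inheritance also means that sons and daughters have the same relevant genotype.

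We might also wonder whether darkness reflects failed reporter induction instead of resistance to virus. That matters when we interpret the genes, and viral RNA measurements would settle it, but the complementation logic holds either way. Exceptions such as intragenic complementation are uncommon, and nothing here points to one.

So we expect almost no fluorescent A × B cross-progeny, near the uninfected background, whereas nearly all A × C cross-progeny should fluoresce, approaching the infected parental value of over 99%.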